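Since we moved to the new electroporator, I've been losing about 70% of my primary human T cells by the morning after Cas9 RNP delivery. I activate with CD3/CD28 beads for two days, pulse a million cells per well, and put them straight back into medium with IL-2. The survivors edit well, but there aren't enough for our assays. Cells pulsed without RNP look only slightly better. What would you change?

I'd soften the pulse first, since the deaths without RNP point to the electroporation itself. Settings rarely transfer between instruments.

1. Compare the manufacturer's activated T cell program with two or three gentler ones, or drop the voltage in 10% steps. Check that the buffer and volume suit the new wells.
2. Remove the beads before pulsing, spin gently (90 to 200 g, 10 minutes), and keep time in buffer under 10 minutes.
3. Immediately add warm, antibiotic-free medium, rest for 15 minutes at 37°C before transferring, and plate at 1 to 2 million/mL with IL-2.

Include unpulsed cells in buffer, since deaths there implicate buffer or handling. Choose the condition giving the most live edited cells at day three. If yields stay low, try 2 million cells per well or another buffer.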